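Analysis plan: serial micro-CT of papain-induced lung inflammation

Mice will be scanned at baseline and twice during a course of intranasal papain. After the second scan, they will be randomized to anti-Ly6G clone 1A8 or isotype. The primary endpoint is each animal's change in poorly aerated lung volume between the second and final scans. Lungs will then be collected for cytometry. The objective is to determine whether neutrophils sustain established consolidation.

The imaging contrast will initially be reported as an effect of anti-Ly6G treatment. It cannot identify the responsible cell, since papain recruits eosinophils, which may express Ly6G and be depleted too. Attribution will follow these rules.

1. Because evidence from other models may not transfer, eosinophil Ly6G will be measured in papain-exposed isotype animals against a fluorescence-minus-one control.

2. The deciding measurement will be eosinophils per lung, defined as CD11b-positive, Siglec-F-positive, CD11c-low and high in side scatter. Neutrophils and CD4 T cells will also be counted. No gate will use Ly6G, and cytospins will verify granulocyte identities.

3. Each population's percent loss will be calculated as 100 × (1 − treated count / isotype count).

4. An eosinophil decline will trigger a further cohort comparing anti-CCR3 with its own isotype. That comparison will be accepted only if neutrophils are spared and eosinophil removal matches or exceeds that under 1A8.

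Improved aeration under 1A8 will support a neutrophil role if eosinophils are preserved or anti-CCR3 leaves aeration unchanged. If both antibodies help, attribution will await testing of 1A8 in eosinophil-deficient mice.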